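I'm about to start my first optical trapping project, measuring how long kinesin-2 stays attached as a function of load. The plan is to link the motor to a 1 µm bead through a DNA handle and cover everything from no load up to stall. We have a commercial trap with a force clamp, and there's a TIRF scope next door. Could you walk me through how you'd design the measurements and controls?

Use the clamp for loaded measurements and TIRF for zero load, since slowly diffusing beads let motors rebind and inflate attachment times.

1. Link the tail through a 1 to 3 kb biotin/digoxigenin handle, which reduces vertical force.
2. Dilute motors until under 30% of beads move, and check that motor-free beads don't bind.
3. Calibrate near 0.05 pN/nm at working height. Keep buffer and temperature constant, with 2 mM ATP and oxygen scavenger.
4. Clamp from 1 pN to stall (roughly 5 pN) in shuffled 1 pN steps, collecting 100 events per force across several beads.
5. Run TIRF with and without the handle, correcting for bleaching, and report both. Even a slack handle may merge runs through unseen rebinding. Label it in a second color, since many motors may lack one.
6. Fit survival curves, censoring runs that leave the clamp's range.

Decide beforehand whether brief backward slips count as detachments, because kinesin-2 reattaches quickly. Tension exposes these events, while TIRF hides them.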